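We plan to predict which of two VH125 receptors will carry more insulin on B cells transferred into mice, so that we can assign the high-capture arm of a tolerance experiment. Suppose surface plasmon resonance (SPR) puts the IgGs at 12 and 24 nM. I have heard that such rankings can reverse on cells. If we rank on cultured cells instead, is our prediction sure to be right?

No. It is your best bet, but it isn't proven better for animals, where capture fits the cell ranking only across different mouse models.

Assume independent, identical sites and fluorescence proportional to bound insulin. At free concentration C, occupancy θ follows

dθ/dt = kon × C × (1 − θ) − koff × θ.

At equilibrium, θ = C/(C + KD), where KD = koff/kon. Specific signal scales with θ times receptor number, so match receptor levels using a Fab stain, and estimate θ as background-subtracted signal divided by its saturating value.

Excess unlabeled competitor stops labeled insulin from rebinding, leaving dθ/dt = −koff × θ. Therefore

signal = background + amplitude × exp(−koff × t),

and the half-life is 0.693/koff.

Substituting SPR values assumes that the constants carry over between formats and conditions. Yet a clone about twofold weaker by SPR can retain insulin roughly tenfold longer on cells, and these equations don't establish why.

Measure both quantities on cells, and assign the arm provisionally once the order holds at 37 °C with subnanomolar mouse insulin.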